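A pika calls from just outside a survey plot, and the listener marks the plot occupied. Elsewhere, old droppings pass for fresh. Each slip is uncommon, but over many visits empty plots acquire residents on paper. Accept every sign as real, and your occasional errors accumulate into a population.

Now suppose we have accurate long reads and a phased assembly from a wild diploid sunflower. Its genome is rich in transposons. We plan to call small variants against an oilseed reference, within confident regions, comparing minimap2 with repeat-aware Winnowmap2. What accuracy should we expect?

We too are trusting every signal assigned inside a boundary. Our plots are the confident regions, and our distant animals are reads from sequence the reference lacks. These may settle on similar repeats, even at mapping quality 60, so I suspect many false variants. In maize, such reads do more damage than polyploidy does in other crops.

Pikas cannot tell us which aligner wins. We know separately that the two tie in humans, while sparse plant evidence gives Winnowmap2 the lower F1, which combines precision and recall. For sunflower, begin with minimap2 and measure the gap. Then simulate reads from the assembly at 10-fold and 30-fold depth, so that you know where each originated. Keep those with over half their bases from one-to-one regions. If outsiders are responsible, precision should rise above that of the unfiltered run.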